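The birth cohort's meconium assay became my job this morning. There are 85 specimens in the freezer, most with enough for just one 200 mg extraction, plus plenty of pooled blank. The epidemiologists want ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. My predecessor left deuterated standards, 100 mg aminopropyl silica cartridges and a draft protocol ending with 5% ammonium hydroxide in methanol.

What else would that last step release? Standards would look fine, but meconium interferences would follow both markers into the vial. I need the impurities to leave in a fraction of their own.

Working with fresh 1 mL portions, I'll condition with methanol and 1% aqueous formic acid. Then I'll load the extract in 2:1 acetonitrile/methanol, rinse with methanol and pull vacuum for 3 minutes.

My crucial change is acetonitrile as the ammonia's solvent, at 95:5 with 25% ammonium hydroxide. That gives me EtS while the rest stays put. With that done, 1% formic acid in methanol can clear the interferences without taking EtG. I'll discard it, rinse with methanol, dry again and recover EtG with 3% formic acid in methanol.

Wet pooling would make ammonium formate and cost me signal, so I'll evaporate separately under nitrogen at 50 °C before reconstituting in 100 µL of 0.1% aqueous formic acid.

I can't assume every brand behaves alike. Before spending specimens, I'll test all fractions from spiked pool, which will also supply my calibrators.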